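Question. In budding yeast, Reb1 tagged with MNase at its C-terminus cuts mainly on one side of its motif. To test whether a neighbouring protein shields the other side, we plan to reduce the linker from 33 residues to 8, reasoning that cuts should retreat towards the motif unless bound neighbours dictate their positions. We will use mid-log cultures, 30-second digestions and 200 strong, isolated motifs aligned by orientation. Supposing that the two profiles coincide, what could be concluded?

Model answer. Averaging motifs that face opposite ways would scramble a one-sided pattern, but these are aligned by orientation.

The argument's weakness is that it treats the engineered connector as the whole distance between anchor and tool. The carrier protein contributes to that distance too. Where its own chain supplies plenty of play, removing part of the connector may hardly alter the region that the tool explores, and where its end is held on one side, the tool may favour that side at either length.

Here the carrier is Reb1, and the position and flexibility of its C-terminus probably govern where MNase cuts. Matching profiles are what this fusion gives with these two linkers, and they would be expected with or without a shielding neighbour. We could conclude only that this shortening has little effect. Claiming a second protein would risk turning a property of the tag into a feature of chromatin.

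Linker length is a poor control for cut position. Trimming fails to sharpen Reb1 or Abf1, and removes detectable cutting by C-terminally tagged Rap1. Keep the roughly 33-residue linker and move MNase to Reb1's N-terminus. Confirm calcium-dependent cleavage, subtract equally normalised free MNase counts, and average over the same oriented motifs. For Reb1, changing ends gives symmetric cutting, which shows that the quiet flank can be cut after all.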